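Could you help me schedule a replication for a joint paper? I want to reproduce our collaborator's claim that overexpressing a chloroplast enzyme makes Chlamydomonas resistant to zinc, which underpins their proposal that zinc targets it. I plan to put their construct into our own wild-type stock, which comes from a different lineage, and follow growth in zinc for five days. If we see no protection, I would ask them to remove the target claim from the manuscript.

A quick negative in your stock could lead you to reject a sound result. In yeast, extra ferredoxin protects BY4741 against copper only while that strain retains its Hap1 defect, which perhaps makes mitochondrial injury easier to see. W303 gains no detectable protection, yet becomes sensitive when ferredoxin is weakened. Algae in zinc need not follow suit, so let the replication test for a strain effect.

1. Request your collaborator's exact parent strain, medium recipe and lighting conditions.
2. Put the construct and empty vector into both parents, and verify expression in several independent transformants.
3. Find a zinc dose that moderately slows each vector control, then compare growth within each background, including cultures without added zinc.
4. Avoid substituting an antioxidant mutant to sharpen the response. Such defects can abolish or reverse the yeast rescue.
5. Test a partial loss-of-function allele in your stock at a dose its parent barely notices.
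6. Assay damage to the enzyme, since pathway neighbors can also rescue growth.

Ask for their strain this week, and hold off requesting any manuscript change until these comparisons are complete.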